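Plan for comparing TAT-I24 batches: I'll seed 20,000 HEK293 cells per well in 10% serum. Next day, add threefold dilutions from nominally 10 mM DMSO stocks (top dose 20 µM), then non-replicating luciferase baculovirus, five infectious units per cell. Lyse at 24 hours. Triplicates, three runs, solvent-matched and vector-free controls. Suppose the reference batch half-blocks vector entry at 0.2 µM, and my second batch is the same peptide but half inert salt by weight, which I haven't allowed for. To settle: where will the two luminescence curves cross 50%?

The baculovirus delivers a luciferase gene but does not spread, so light at 24 hours reflects how much vector entered and was expressed. Within the reader's linear range, halving entry should roughly halve the signal. Inhibition depends on the actual peptide concentration, whereas the plotted dose comes from the weight of powder.

The second batch supplies half as much peptide per milligram. Its nominal 10 mM stock is really 5 mM, its top dose is really 10 µM, and every dilution carries the same twofold error. Reaching a true 0.2 µM therefore takes a nominal 0.4 µM.

The salt itself could only matter by appreciably changing the medium. Even at the top dose it adds roughly a millimolar or less to medium already containing about 150 mM salt, and fiftyfold less near the crossing point, so it is negligible. DMSO peaks at 0.2% and is matched in the controls. Any serum binding or degradation applies equally to both batches.

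The nominal series runs 20, 6.7, 2.2, 0.74, 0.25, 0.082, 0.027 and 0.009 µM. The reference midpoint will fall between 0.082 and 0.25 µM, and the second between 0.25 and 0.74 µM. Because the shift is smaller than one dilution step, I'll estimate it from fitted curves. I'll subtract the vector-free background, normalise to solvent-treated wells with vector, fit four-parameter logistic curves and compare the midpoints within each of the three runs.

The reference curve should cross 50% at about 0.2 µM and the second at about 0.4 µM nominal. They should have the same slope and plateaus, with the second lying 0.3 log units to the right. Correcting for peptide content should superimpose them at 0.2 µM.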